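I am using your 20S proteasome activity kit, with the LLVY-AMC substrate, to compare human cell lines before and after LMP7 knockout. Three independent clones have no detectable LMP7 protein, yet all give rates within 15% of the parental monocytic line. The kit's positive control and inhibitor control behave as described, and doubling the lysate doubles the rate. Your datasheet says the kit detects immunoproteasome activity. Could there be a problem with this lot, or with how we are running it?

Your controls and linearity suggest that both the lot and your technique are fine. LLVY-AMC is cleaved by LMP7 and by constitutive β5, so it detects immunoproteasomes but cannot distinguish them. Knockout cells usually incorporate β5 instead, which can leave the total rate little changed. This may not hold in every preparation, where the rate could also fall or rise, so judge the knockout by your LMP7 blot and check what is happening in your own lysates.

To see the difference, I would do the following:

1. Assay with Ac-ANW-AMC, which favours LMP7, at about 25 to 50 µM. Omit SDS, which can distort immunoproteasome activity. The knockouts should fall close to background.
2. Alternatively, keep LLVY-AMC and preincubate for 30 minutes with 10 to 300 nM ONX 0914. The parental lysate should be more sensitive, although higher doses also inhibit β5.
3. Blot for β5 to confirm replacement.

If you haven't already, run each lysate with 1 µM epoxomicin and subtract the remaining signal, since other proteases also cleave LLVY-AMC.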